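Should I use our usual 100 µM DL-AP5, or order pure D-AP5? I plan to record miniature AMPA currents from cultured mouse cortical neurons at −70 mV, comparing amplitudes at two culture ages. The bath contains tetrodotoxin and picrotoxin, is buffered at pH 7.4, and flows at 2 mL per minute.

Best answer: Whenever you isolate a signal with a drug, ask whether it reaches another process that feeds your measurement, because that contribution would be mislabelled. There is a candidate here. The L half of DL-AP5 potentiates ASIC1a, an acid-sensing channel in cortical neurons. Near pH 7.0 this inflates currents and calls for pure D-AP5. Oxygen-glucose deprivation assays need an ASIC control as well, since even clean blockers can raise glutamate, another potentiator.

However, the effect needs enough acid to start opening the channel, and your cells are continuously perfused at pH 7.4, where it is negligible. Use the DL-AP5 you have, at the same 100 µM for both ages, and record as planned.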